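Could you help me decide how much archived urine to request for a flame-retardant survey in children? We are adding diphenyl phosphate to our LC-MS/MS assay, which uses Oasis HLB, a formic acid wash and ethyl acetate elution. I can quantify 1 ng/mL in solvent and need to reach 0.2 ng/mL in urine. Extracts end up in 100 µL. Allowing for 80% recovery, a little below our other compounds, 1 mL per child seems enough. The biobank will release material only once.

Hold the request until you have measured that 80%. Under these conditions HLB can lose much of the diphenyl phosphate, and a borrowed recovery can be about tenfold too optimistic. Bond Elut Plexa may solve this but sacrifice polar neutrals. Support for that ranking is thin, so try both with your full panel.

On each sorbent, process pooled urine as blanks, triplicates spiked before extraction and triplicates spiked after it, using labeled diphenyl phosphate if there is background. Recovery, R, is the before area divided by the after area. Pick the sorbent, or try another eluent, to favor your most demanding targets.

Next, obtain the matrix factor, M, by dividing the after area by that of a matching solvent standard, in dilute and concentrated urines. Your volume is then:

Volume in mL = (1 ng/mL × 0.1 mL) / (0.2 ng/mL × R × M).

If R were 0.1, you would need 5 mL even without suppression. Confirm R, M and low-level precision at the chosen volume, because loading more urine can worsen suppression.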